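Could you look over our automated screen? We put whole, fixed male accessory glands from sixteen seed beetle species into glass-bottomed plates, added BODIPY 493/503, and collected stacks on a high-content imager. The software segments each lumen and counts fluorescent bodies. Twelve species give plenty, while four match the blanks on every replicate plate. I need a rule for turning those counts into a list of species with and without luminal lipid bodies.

Have the software label those four unknown. A fixed gland wall can exclude dye in one species while admitting it in relatives, and every replicate plate repeats that barrier. Puncture more glands, restain, and image beside the hole, checking that secretion remains. Include a punctured positive species to show that the bodies survive handling. Luminal bodies that now take up BODIPY mean present. Assign absent only when exposed contents stay negative with BODIPY and a chemically different dye, and differential interference contrast shows no comparable bodies. Leave conflicting results unknown.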